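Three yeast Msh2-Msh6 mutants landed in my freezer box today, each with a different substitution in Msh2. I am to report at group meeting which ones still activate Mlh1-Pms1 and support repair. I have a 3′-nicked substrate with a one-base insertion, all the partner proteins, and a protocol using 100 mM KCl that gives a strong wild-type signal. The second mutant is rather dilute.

One gel under the existing protocol is tempting, but what would a normal lane mean? A mutant can look fully active at 100 mM KCl and barely trigger incision at 140 mM. Showing that its repair needs active Mlh1-Pms1 would not help, because masked repair needs it too.

So I will run all three beside wild type at both concentrations. Those must be true totals, especially as the dilute stock brings extra storage buffer. For each stage I will sum concentration times volume over all additions, divide by reaction volume and top up to match.

I also want thirty-minute nicking reactions at the same two totals, leaving out Exo1, RPA and polymerase and probing the nicked strand on a denaturing blot. From three independent runs I will tabulate (mutant − background)/(wild type − background) by salt and flag any ratio that sinks.

The upper value is only thinly supported, so I will lower it if wild type suffers. Anything that passes throughout still needs testing in yeast.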